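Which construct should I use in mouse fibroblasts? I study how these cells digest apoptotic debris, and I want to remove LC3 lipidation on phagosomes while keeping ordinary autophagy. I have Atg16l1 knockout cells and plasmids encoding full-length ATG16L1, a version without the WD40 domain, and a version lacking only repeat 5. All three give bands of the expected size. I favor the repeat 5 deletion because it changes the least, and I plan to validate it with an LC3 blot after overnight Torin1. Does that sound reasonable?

The seven WD40 repeats fold into one closed propeller, so removing one leaves a broken structure that does more harm than having no domain. Expect your repeat 5 mutant to make almost no LC3-II by either pathway. Such a deletion can even prevent FIP200 binding while leaving its binding site in place.

Make K490A instead, which impairs single-membrane lipidation and spares the Torin1 response. Whole-domain removal is a poor substitute, because it can delay induced autophagy by hours and suppress basal turnover. An overnight blot could miss both.

Compare stable, expression-matched lines alongside the knockout. Sample at 0, 1, 3, 6, 12 and 24 hours of Torin1, and calculate flux as loading-normalized LC3-II with bafilomycin minus that without it. Separately, label untreated cells with azidohomoalanine for 18 hours, chase for two, and measure retention 12 hours later. Retaining more label than the full-length rescue means slower basal degradation.

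These expectations come from limited HeLa work, and some labs find whole-domain removal nearly harmless, so let those measurements decide for your fibroblasts.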